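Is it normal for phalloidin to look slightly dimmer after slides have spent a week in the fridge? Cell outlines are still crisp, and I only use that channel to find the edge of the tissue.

Yes, that's normal, and with crisp outlines your slides are fine for finding the tissue edge. Phalloidin isn't covalently bound to actin, so some gradually dissociates into the mounting medium during storage, and the dye itself can fade a little.

Go ahead and image them, raising the exposure or gain for that channel if you need to. Keep the settings unchanged for any channels you quantify. If a script finds the edge with a fixed intensity threshold, overlay the mask on a couple of images to check that the boundary hasn't crept inwards. An automatic threshold calculated for each image, such as Otsu, usually takes care of that.

For future batches, keep the slides flat, sealed and dark at 4°C in an antifade mountant, and aim to image them within a week or two.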